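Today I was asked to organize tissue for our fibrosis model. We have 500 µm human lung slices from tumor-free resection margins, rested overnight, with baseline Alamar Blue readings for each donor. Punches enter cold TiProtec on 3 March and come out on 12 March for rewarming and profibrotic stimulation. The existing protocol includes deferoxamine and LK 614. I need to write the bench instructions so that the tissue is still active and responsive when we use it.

First I should count the days in the cold, because duration decides the formulation. From 3 to 12 March is nine days. I would drop the iron chelators for metabolic work beyond two weeks, since by weeks three and four they can sharply depress activity after rewarming, even when live/dead staining looks acceptable.

Nine days is comfortably short of that. Metabolism and fibrotic responsiveness hold up similarly in either version over this interval, so the existing protocol stands. Chelators may also keep gene expression nearer to fresh tissue, though the evidence is slim and applies before rewarming.

I will freshly add 100 µM deferoxamine and 20 µM LK 614, include 1% penicillin/streptomycin, and allow 500 µL per punch at 4 °C with no changes. On 12 March, the plate gets three hours at 37 °C. Three punches per donor then go into Alamar Blue in warm, phenol-red-free DMEM/F-12 for two hours, and I will compare them with baseline after subtracting blanks. The rest will be randomized within each slice to stimulation or vehicle.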